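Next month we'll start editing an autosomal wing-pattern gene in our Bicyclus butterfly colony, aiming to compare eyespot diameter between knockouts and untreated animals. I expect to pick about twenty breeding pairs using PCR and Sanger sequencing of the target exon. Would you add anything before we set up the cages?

Yes, confirm two intact copies in founders, mates and controls. A cricket colony regarded as wild type carries a null period deletion. If your gene has anything comparable, homozygotes would look like PCR failures and heterozygotes should look normal.

Accept uninjected butterflies showing two target alleles, or with both parents verified across the gene. For the others, run replicate target-exon qPCR against a single-copy autosomal gene, scaled to a two-copy butterfly. Validate this yourself, as its accuracy here is unproven. Retest low ratios at another exon, and pair only those near 1.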